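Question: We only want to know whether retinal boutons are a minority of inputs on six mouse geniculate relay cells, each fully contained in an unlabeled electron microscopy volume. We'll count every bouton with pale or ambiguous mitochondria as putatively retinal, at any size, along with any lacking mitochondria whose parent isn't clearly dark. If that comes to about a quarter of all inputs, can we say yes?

Best answer: People will ask about sampling near versus far from the soma, but you have whole cells.

Your rule does infer origin from looks, and such rules collect unrelated objects that happen to match. Interneuron dendritic terminals, or F2 boutons, can have the size and pale mitochondria of retinal ones. Labs report mixed results on this, so someone wanting the actual fraction should check each candidate for incoming synapses or an interneuron parent.

To hurt you, though, the error would have to carry the true answer across one half. Including F2 boutons can only raise your count, so removing them would take you further below that line. You've also kept the small and doubtful boutons that might conceal retinal input.

Go ahead without further screening. With that result, report that retinal boutons are a minority on these cells, at most about a quarter.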